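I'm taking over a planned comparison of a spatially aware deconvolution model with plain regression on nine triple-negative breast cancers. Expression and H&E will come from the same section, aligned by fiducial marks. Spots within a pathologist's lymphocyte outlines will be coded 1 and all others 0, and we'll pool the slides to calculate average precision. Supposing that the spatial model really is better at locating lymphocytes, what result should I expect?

Mismatch between serial sections would be most people's first concern, but here the image and the counts come from one piece of tissue.

What bothers me is that the two codes carry unequal evidence. A 1 takes a decision, while a 0 is assigned automatically. In any reference built like that, lapses of attention become official negatives, and the instrument that sees past them takes the penalty.

For me, the lapse would be a whole dense infiltrate left without an outline, which does happen in breast sections. The spatial model would light it up and be scored wrong at every spot, while regression might miss it and be scored right. With half the true positives unmarked, perfection itself earns an average precision near 0.5. So the better model could lose, and I can't say how likely that is, because no general omission rate is known.

I'll therefore regard the zeros as unverified, including those on slides with no outlines at all. From both models I'll gather unmarked spots above the slide's upper quartile plus 1.5 times its interquartile range, and add the same number of random spots and a set of outlined ones. A second pathologist, kept ignorant of groups and predictions, will grade shuffled crops from 1 to 3, with the positive grade settled beforehand. Candidates that beat the random group on a one-sided rank-sum test and look like the outlined group will indicate omissions. I'll then score with original labels, with reviewed spots corrected and with disputed spots dropped, and name a winner only if the order stays the same.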